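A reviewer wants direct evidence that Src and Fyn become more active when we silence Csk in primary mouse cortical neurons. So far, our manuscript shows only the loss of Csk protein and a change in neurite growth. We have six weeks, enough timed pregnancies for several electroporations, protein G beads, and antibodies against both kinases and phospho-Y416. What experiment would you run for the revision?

Most people would blot lysates for pY416, then immunoprecipitate Fyn if the difference looked weak. Both approaches combine kinase from the cell's edge, where Csk is recruited, with a perinuclear population that is probably unaffected. You could see almost nothing despite real activation.

Use your six weeks to sample by location. Expose intact silenced and control neurons to 0.5 mg/mL sulfo-NHS-biotin for half an hour at 4°C, and rinse twice with 50 mM glycine in PBS. Lyse with 1% Triton X-100 plus protease and phosphatase inhibitors. SDS would break the associations that link your kinases to the labeled proteins. Hold back some lysate and pass the remainder over streptavidin-Sepharose.

On a shared, unsaturated blot, measure bound pY416 relative to input pY416. Express each silenced culture as a fold change over its paired control and test against one. Give the reviewer both raw signals, plus bound Src and Fyn to address recruitment. Claim only Src family activation, since the antibody recognizes both kinases. The advantage over immunoprecipitation is reasoned but untested, so compare them if material allows.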